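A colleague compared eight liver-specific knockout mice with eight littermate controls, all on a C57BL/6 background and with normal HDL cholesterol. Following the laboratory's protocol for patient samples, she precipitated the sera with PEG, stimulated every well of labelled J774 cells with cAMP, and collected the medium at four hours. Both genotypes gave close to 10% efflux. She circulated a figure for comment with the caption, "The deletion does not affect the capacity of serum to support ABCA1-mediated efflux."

The caption rules out an effect that this experiment could easily have missed. With mouse serum, ABCA1 is likely to account for around a tenth of the total, or 0-2 percentage points. Losing all of it could be masked by a slight rise in uptake by mature HDL. The patient protocol invites the error because ABCA1 contributes much more with human serum.

For now, she should write that total efflux was similar and that the ABCA1 share was unmeasured but probably small. That expectation has not been widely checked, and a repeat would test it directly.

Each serum needs at least three wells pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three left untreated. After correcting percent efflux with the matching serum-free blanks, she should subtract untreated from treated for each mouse, keeping any negative results. A severalfold response with lipid-free apoA-I will verify induction. She can then compare those differences between genotypes, using their spread to judge whether eight mice per group can resolve a fraction of a point.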